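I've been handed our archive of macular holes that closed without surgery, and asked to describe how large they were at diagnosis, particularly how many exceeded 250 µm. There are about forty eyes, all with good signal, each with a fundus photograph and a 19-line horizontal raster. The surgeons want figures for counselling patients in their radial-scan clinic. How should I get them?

These records preserve just one orientation of something that may not be round. A span taken in an arbitrary direction can equal the greatest span or fall below it, so it is really a floor.

If I took my raster readings as full sizes, I'd make spontaneous closure seem confined to smaller holes than it is, and today's patients would be compared against a shrunken scale.

What the clinic measures is the waist in the widest meridian, which is off-horizontal roughly three quarters of the time. I can't rescan closed holes. I'll measure the narrowest gap on each widest slice, then add 45 to 50 µm as a rough radial equivalent, marking readings of about 210 to 250 µm as probably medium. Individual discrepancies have a standard deviation near 60 µm, so every entry will show its raw value, scan mode and probable group.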